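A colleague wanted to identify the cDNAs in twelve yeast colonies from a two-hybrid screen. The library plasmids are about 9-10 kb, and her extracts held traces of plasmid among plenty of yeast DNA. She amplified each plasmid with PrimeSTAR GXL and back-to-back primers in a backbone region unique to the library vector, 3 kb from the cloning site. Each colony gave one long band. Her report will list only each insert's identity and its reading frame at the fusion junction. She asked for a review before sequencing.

Her design is suitable, and she should sequence these products.

Back-to-back primers cause trouble when the answer depends on the bases beneath them. Those roughly 50 positions come from the oligos, so any differences in the template disappear. When every base of a circle matters, an inward-facing pair spanning about 130 bp is useful, because GXL also yields a full-circle product with internal copies of both sites.

Here, however, the primers sit 3 kb from the cloning site, and she is reporting only inserts and reading frames. Every base she needs has been copied from the plasmid. New primers would add nothing to either answer.

She can finish in the ordinary way.

1. Check that a no-template reaction is blank, since stray library DNA could give a convincing but irrelevant insert.
2. Compare the products with a ladder on 0.7% agarose. Each should be about the length of the vector plus a plausible cDNA.
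3. Clean up and quantify the products, then give each colony its own barcode for sequencing.
4. Remove adapters, terminal primer sequence and poor-quality bases, and assemble each sample separately.
5. Map the reads back to confirm continuous coverage through the insert and both junctions. If a sample appears to contain two inserts, restreak the colony and repeat, because yeast can carry more than one library plasmid.
6. Locate the vector sequence on either side of the cloning site, extract the insert and search it against transcripts from the library's source organism.
7. Translate from the activation domain through the junction, and record the gene, orientation and reading frame.

Her methods should give the primer positions, and the sequences she archives should be the inserts with their junctions. The products already in hand are sufficient for both of her questions.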